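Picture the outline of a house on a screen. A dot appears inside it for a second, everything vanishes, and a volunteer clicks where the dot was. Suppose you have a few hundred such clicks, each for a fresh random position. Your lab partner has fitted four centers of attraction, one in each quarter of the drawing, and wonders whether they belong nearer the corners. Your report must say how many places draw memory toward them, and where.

Moving those centers keeps the untested assumption: you chose four. Such a fit can undercount attractors as well as misplace them. Instead, use serial reproduction. Start about 500 random dots, and show each response to a new person for about 20 rounds, continuing until the distribution settles. Faint shared biases accumulate. Smooth the final positions with a Gaussian about 0.025 of image size wide, and read the whole density, expecting graded patches near edges and vertices. Quote any count with its viewing time and smoothing, because either can change it.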